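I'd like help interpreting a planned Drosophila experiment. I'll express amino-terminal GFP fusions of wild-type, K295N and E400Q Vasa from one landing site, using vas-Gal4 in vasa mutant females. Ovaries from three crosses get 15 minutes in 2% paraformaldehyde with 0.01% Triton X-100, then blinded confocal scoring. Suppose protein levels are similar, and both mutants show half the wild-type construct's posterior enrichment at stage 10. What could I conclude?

The first consideration is whether GFP or Gal4-driven expression could itself disturb localization. All three constructs share the tag, landing site and driver, and their protein levels are similar, so any general disturbance is already in the wild-type reference. To create a twofold difference, the tag would have to harm both mutants selectively. That is unlikely, since amino-terminal GFP-Vasa is functional and localizes normally, and both substitutions lie in the helicase core, away from the fusion.

Fixation is mild, but GFP fluorescence needs no antibody penetration, and 0.01% Triton alongside fixative is unlikely to extract half of the posterior signal from the mutants alone.

A more relevant limit is that the mutants may support oogenesis less well. Vasa contributes to oocyte patterning and Oskar accumulation, and Oskar recruits Vasa, so reduced enrichment could partly reflect less pole plasm. This would change the mechanism while leaving the mutations as the cause. Comparing morphologically similar stage 10 chambers and staining for Oskar would help distinguish the routes.

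The supported conclusion is that both substitutions reduce posterior Vasa accumulation at stage 10 by about half, independently of overall abundance. Because K295N impairs ATP binding and E400Q stalls the hydrolysis and product-release cycle, this indicates that a normal ATPase cycle is needed for full enrichment, although some localization persists without it. The experiment does not distinguish delivery, retention and pole plasm assembly as the affected step.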